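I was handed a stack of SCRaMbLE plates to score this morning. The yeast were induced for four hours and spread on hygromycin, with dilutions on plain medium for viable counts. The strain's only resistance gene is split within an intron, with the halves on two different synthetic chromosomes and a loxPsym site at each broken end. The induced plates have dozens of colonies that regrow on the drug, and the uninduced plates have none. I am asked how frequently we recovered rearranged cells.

Can I count these colonies as rearranged? I would hesitate if the plates contained ethanol or a similar general stress. Cells that escape recombination can grow under such conditions after induction, even when the uninduced plate is bare, and they may outnumber the rearranged ones. I would then want simultaneous selection for a Cre reporter, plus genotyping to estimate the fraction.

Here, though, the resistance gene starts out in two pieces on separate chromosomes. A cell that escaped recombination still has two useless halves. Growth on hygromycin requires joining them, and that join is itself a rearrangement. The colonies also regrow on the drug, so they are truly resistant. The ordinary reading holds, and an extra reporter would tell me nothing new.

I will count the resistant colonies, correct for dilution and plated volume, and divide by the viable count from the same culture. I will report that as the frequency of cells carrying the selected rearrangement, with a counting interval, and list the uninduced frequency as below the detection limit.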